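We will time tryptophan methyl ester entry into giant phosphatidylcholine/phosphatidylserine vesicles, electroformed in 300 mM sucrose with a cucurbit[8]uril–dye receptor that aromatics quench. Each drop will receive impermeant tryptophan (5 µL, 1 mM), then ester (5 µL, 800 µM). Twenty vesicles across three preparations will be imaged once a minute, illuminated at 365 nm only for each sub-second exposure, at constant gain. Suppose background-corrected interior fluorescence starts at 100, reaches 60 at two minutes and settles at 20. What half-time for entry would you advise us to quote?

The signal falls from 100 to a plateau of 20, so the total change is 80 and its midpoint is 60. That is reached at two minutes. Waiting for the signal to reach 50 would wrongly count the residual fluorescence as quenchable.

Ultraviolet bleaching could also dim the vesicles, but by two minutes they will have had only two or three sub-second exposures. Bleaching would have to remove a sizeable share of the signal with each flash and then stop at 20, which is unlikely with such brief illumination. Frames taken after adding impermeant tryptophan, before the ester, would also reveal a loss that large. It is not a reason to adjust the figure.

Because entry is read through receptor quenching and sampled once a minute, describe the value as apparent and avoid decimal places. Time it from ester addition, and give the spread across the twenty vesicles and three preparations. I would quote an apparent half-time for entry of about two minutes.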